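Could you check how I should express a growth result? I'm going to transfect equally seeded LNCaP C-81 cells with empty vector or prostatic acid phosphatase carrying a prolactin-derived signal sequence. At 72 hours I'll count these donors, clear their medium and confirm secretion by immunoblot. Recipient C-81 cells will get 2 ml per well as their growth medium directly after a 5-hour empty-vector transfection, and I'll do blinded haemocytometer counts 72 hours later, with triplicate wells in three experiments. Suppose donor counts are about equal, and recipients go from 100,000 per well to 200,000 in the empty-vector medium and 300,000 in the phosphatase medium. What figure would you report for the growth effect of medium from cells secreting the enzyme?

I'll picture what a recipient cell goes through. It spends five hours with transfection complexes, then receives medium that other cells have lived in for three days, and stays there for three more. It meets less glucose and glutamine, more lactate, and whatever the donors secreted. It probably pauses to recover and then divides more slowly than it would in fresh medium.

Could that create the difference? The empty-vector medium would have to be sufficiently more exhausted to cost over half a doubling. But both media come from equally seeded, transfected cultures held for the same time and ending at about the same count. Their consumption should be similar, and I see no reason for a gap that large. The control recipients also double, so the medium still supports growth. Spent medium may influence the size of the response, but it is a shared background and the comparison is fair.

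I also wonder why the donors didn't grow more if their medium is stimulatory. They started with no added enzyme and accumulated it gradually, whereas recipients meet the full amount from the first minute. Donors also experience expression inside the cell. Equal donor counts therefore don't contradict the result, and the recipients' own transfection stress is the same in both groups.

I would report 1.5-fold as many cells, or a 50% higher count at 72 hours, relative to empty-vector conditioned medium, calculating the ratio within each experiment. I would give the starting and final counts too, which correspond to about 1.6 population doublings versus 1.0. The net gain is twice as large, 200,000 versus 100,000, but that should not be called a doubled growth rate. The figure describes medium from enzyme-secreting cells, as you worded it; attributing it to the enzyme itself would take immunodepletion.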